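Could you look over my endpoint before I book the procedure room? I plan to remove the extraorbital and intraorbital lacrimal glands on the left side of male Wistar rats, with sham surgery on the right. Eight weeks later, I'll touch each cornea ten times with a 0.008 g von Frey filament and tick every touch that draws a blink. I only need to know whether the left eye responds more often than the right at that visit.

Your tally will answer that. Counting every blink misleads one week after this surgery, when the dry eye blinks less than the sham eye under the filament but often blinks as it lifts, so a reduced pressure response looks like hypersensitivity. You are testing at eight weeks. By then the dry eye exceeds sham whether or not release blinks are included, so the direction of your result doesn't depend on them. Count each touch once, state that blinks during or immediately after contact qualify, and go ahead as planned.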